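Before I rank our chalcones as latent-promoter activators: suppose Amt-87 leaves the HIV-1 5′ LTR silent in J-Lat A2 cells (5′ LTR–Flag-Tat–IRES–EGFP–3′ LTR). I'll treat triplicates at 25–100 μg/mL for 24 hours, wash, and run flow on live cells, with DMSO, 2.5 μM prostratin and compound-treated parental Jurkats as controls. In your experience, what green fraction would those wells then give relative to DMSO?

Working from the construct, Tat and EGFP come from one transcript driven by the 5′ LTR. The IRES lets ribosomes start on EGFP, but only if that message exists. If Amt-87 leaves the LTR silent, there is no extra transcript, no Tat feedback and no extra EGFP. You would be left with the few cells that reactivate spontaneously, just as in DMSO.

Could the cells look green anyway? Chalcones are conjugated, and 100 μg/mL is roughly a few hundred micromolar, so compound fluorescence or stress autofluorescence is worth a thought. Either would have to carry live, washed cells across the GFP gate. Chalcones without strong donor groups absorb mostly well below 488 nm and emit weakly, washing removes free compound, and your live gate removes the dying cells that tend to be most autofluorescent. Any remaining shift should be small next to Tat-driven EGFP, and it would also appear in your treated parental Jurkats, so you would recognise it.

For real EGFP to appear without the 5′ LTR, some other promoter would have to supply the message, for example through host transcription reading into the cassette. But that would need a strong compound-induced increase at this particular locus, and nothing here suggests one. The low resting signal in A2 tells you that existing readthrough yields little protein.

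So I'd expect the Amt-87 wells to give about the same green fraction as DMSO, roughly 1% to a few percent depending on your culture and gate. Prostratin should turn tens of percent green and the parental cells should stay near zero, while Amt-87 sits at about onefold over vehicle, with no meaningful trend from 25 to 100 μg/mL.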